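An amyloid biochemist would naturally assume that if an inhibitor of cluster formation on fibrils abolishes membrane damage, the damaging clusters formed on fibrils. But the inhibitor can also neutralise clusters that arose from free protein, so their origin is misassigned. A tool with two effects on one measurement makes its advertised target answer for both.

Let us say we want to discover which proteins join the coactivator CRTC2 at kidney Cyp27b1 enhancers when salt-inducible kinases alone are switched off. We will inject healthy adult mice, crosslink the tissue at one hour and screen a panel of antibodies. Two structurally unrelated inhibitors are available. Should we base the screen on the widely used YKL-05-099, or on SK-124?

Protein recruitment is our equivalent of membrane damage, and it too has more than one source. Upstream of these kinases sits parathyroid hormone, or PTH, which also triggers phosphorylation of CREB. If a drug raises that hormone, our list may include proteins that kinase inhibition would never have recruited by itself. The biochemist can expose the extra action in a tube of finished clusters. Ours needs a gland, so we must look in the animal.

And here we need a fact that no analogy supplies. YKL-05-099 can increase serum PTH and, probably as a consequence, push enhancer phospho-CREB as high as injected hormone does. SK-124 can bring in CRTC2 with neither change, so provisionally choose it. Because findings on PTH vary between groups, first compare both drugs with their vehicles. Assay PTH and the counteracting hormone FGF23 between 30 minutes and 24 hours, including harvest and three hours. Commit to SK-124 once you see CRTC2 arrive while PTH stays level.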